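When does normalising leave a signal of its own? On exon arrays, splicing is inferred by subtracting a gene's expression change from each exon's change. If the algorithm used for genes responds more strongly than that used for exons, ordinary exons in rising genes appear skipped.

In plant shoot tips, hormone signalling is read from a degradable fluorescent protein relative to a stable one. The ratio dips centrally even without the degradation tag, and nobody knows why. Both indices can move while the property of interest stays still.

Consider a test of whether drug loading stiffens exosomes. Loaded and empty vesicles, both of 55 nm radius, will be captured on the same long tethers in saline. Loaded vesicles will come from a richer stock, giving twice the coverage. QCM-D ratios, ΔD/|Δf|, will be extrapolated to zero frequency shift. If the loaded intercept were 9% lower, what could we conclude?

This comparison also trusts two responses to cancel. Like the gene estimate, |Δf| responds more strongly, tracking coverage while ΔD for tethered particles rises as about coverage^0.85. As in the shoot tip, a dip is thus expected anyway. Doubled binding lowers the ratio by about 10%, and whole-trace intercepts by nearly as much, so stiffening would be unsupported.

Intercepts suit directly adsorbed particles, whereas tethered ones offer no reachable limit. Verify a shared log–log slope near 0.85, fit ΔD = a|Δf|^0.85, and consider stiffening only if a is reproducibly lower over a shared |Δf| window.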